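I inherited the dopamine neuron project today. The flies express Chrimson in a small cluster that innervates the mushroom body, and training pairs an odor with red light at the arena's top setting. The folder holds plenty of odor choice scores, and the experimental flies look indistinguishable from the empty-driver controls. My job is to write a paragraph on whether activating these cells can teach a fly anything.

I can't answer from the top setting alone, however precise the scores. Activation that changes behavior in dim light can do nothing, or do the opposite, in bright light. I don't know how common that is, so I need to check these cells. I'll train at 1, 5, 20 and 100 percent with identical timing, run empty-driver flies at each level, and estimate each experimental-minus-control difference with a confidence interval. Any effect gets repeated in new flies. Meanwhile, my paragraph will say that nothing was detected at one dose and a role remains possible.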